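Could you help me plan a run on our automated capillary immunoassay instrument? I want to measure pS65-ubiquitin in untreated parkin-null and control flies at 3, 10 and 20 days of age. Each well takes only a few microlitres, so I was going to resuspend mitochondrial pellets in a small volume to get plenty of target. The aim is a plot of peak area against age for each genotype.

Homogenise the intact flies in detergent before any centrifugation, and put that extract on the instrument. The modified ubiquitin in these mutants is concentrated on enlarged, broken mitochondria, which probably do not follow healthy ones into the usual pellet. Your proposed preparation could erase most of the gap between the curves, whatever detector follows it. A good ATP5A peak would offer no reassurance, since the affected organelles are depleted of that protein.

At each age, bead-beat 15 males per replicate in 180 µL of chilled RIPA with protease and phosphatase inhibitors. Allow 10 minutes on ice, then clarify at 21,000 × g for 5 minutes and again for 10 minutes in a fresh tube.

Check the instrument's detergent tolerance and run a dilution series of the oldest mutant extract to find the linear range. Use Pink1-null extract to identify nonspecific peaks, then plot specific pS65-Ub area divided by total-protein area. Compare genotypes within each age, because the mark rises as flies get older. If young controls give a flat trace, report them as below detection, since trace amounts are still present.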